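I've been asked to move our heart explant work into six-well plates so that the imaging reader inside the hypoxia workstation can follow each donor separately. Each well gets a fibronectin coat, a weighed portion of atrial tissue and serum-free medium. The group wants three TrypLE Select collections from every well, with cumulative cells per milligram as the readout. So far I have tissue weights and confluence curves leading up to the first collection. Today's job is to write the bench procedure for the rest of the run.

My readout only describes the donor if the well stays fit to grow on. I was about to write "collect, wash, feed", but one short TrypLE treatment may take the fibronectin off along with the cells. With no serum to supply attachment proteins, the next cells could emerge, lose their footing and ball up. I'd record a poor donor when I really had a poor surface. The essential addition is fresh fibronectin every time tissue goes back into culture.

1. I'll remove the medium and rinse with saline free of calcium and magnesium.
2. I'll apply 1× TrypLE Select at 37°C until the outgrowth lifts, allowing up to seven or eight minutes.
3. I'll dilute and collect the suspension, then gently wash out the remaining enzyme, leaving the tissue attached.
4. I'll cover the well floor and explants with 10 µg/mL fibronectin in saline for 30 minutes at 37°C. Scaling from 5 mL per 100 mm dish gives roughly 1 mL per well.
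5. I'll exchange that for complete serum-free medium and resume incubation.
6. I'll collect again near confluence. That usually takes about a week, but it could be two to five days if all handling stays at 5% oxygen and 37°C.

The reader gives me a useful check. Cells should flatten and advance. If time-lapse shows them coming out and crawling back, I'll suspect adhesion before calling the tissue spent.

Coating loss is an inference from sparse evidence, and I don't know how much it matters in our workstation. I'll set up a pilot with equal tissue masses from several donors, assigned to feeding alone, recoating, or medium containing 10 µg/mL fibronectin. Viable cells per milligram and the second count divided by the first will tell me what to plan for.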